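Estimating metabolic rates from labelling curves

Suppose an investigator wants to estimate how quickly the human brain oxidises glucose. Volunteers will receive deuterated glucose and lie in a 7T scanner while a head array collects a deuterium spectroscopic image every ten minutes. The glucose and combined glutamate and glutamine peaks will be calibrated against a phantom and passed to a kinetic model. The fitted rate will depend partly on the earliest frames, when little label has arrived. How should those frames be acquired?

Each point on a labelling curve comes from a weak signal near 46 MHz, recorded along with whatever noise reaches the coil. Magnet room lighting can contribute to that noise, and disconnecting it at the main breaker reduces the contribution. Merely switching off the lamps probably leaves a residue.

Preparation for the fit therefore starts with facilities staff, who should trace the circuit, authorise its use and verify that ventilation, oxygen monitoring, emergency lighting and the intercom will remain available. Warn the volunteer, close the RF door and turn off the breaker, confirming that monitoring is still possible. Keep it off from the noise prescan through the final frame, and restore it before the volunteer comes out. Because calibration assumes comparable noise covariance in phantom and head, it is prudent to scan the phantom in the same condition.

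The evidence extends to a single 7T room and head coil, and the consequences for concentrations or fitted rates are unsettled. Repeated noise-only recordings can show whether a site's ordinary switch is just as quiet and free of interference. Without that assurance, collect the entire curve with the breaker off.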